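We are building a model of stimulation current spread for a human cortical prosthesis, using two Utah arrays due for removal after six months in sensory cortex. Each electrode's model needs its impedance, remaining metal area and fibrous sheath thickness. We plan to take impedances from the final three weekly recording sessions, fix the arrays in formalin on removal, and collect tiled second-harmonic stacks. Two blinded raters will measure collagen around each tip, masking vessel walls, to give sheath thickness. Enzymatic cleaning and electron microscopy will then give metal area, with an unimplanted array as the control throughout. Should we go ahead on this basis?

The weak input is sheath thickness, because what comes out on an array need not be what surrounded it in the brain. Withdrawing tapered shanks a millimetre or so long is likely to leave much of their covering behind, and may drag meningeal collagen onto the tips. Much of the reaction at cortical depth is also glial, which gives essentially no second-harmonic signal. A bare tip could therefore have been heavily encapsulated. Blinded raters could agree perfectly on the remnant, and an unimplanted control cannot show what was torn away.

The scales make this consequential. For a tip with an effective radius near 20 µm, about half the spreading resistance lies within the next 20 µm of tissue. Reactive layers can be tens of micrometres thick, so recovering 5 µm of a 30 µm layer would assign the sheath a region carrying 20% of that resistance when it really occupies 60%, even before allowing for its higher resistivity. I cannot say how much will detach, but it will probably vary between electrodes, defeating a common correction. Predictions near the tip would suffer most, while distant fields under current control would change much less.

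Your other inputs are more secure. Three weekly sessions at six months should give representative impedances, and formalin shrinkage is small beside the possible tissue loss. The control array should reveal any serious metal damage from cleaning. Impedance cannot recover the missing thickness, however, since it combines interface properties with tissue resistivity and geometry.

Go ahead with the impedance, imaging and metal measurements, but record the collagen as tissue retained after removal and do not enter it as sheath thickness. Instead, run each electrode's model over sheaths from zero to about 100 µm with plausible resistivities, keep the combinations compatible with its impedance and metal area, and report current spread as a range.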